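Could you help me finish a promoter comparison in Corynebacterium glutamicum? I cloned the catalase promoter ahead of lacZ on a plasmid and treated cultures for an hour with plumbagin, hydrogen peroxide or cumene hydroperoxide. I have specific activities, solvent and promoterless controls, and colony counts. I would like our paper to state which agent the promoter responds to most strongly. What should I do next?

Get transcript measurements before making that claim. These agents can depress β-galactosidase activity unequally, making a powerful inducer look feeble, and none of your controls would notice.

1. Repeat the treatments with at least three independent cultures, collecting RNA and extract together. Quantify lacZ, catalase mRNA and 16S rRNA by RT-qPCR. Confirm that 16S is stable, and check for plasmid DNA by omitting reverse transcriptase.
2. Take ΔCt as target minus reference Ct. Provided amplification approximately doubles the product each cycle, induction equals 2^(ΔCt control − ΔCt treated).
3. Challenge extract from untreated reporter cells with each dose or solvent for an hour. Include oxidant-only blanks, and save reducing agents for the assay.
4. Treat a constitutive fusion likewise, watching for activity to decline relative to its lacZ mRNA.

Trust your activities only where steps 3 and 4 show no loss beyond replicate variation. Direct evidence of inactivation is sparse, and lower doses may pass on retesting. Publish both measurements, using the mRNA order if they differ.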